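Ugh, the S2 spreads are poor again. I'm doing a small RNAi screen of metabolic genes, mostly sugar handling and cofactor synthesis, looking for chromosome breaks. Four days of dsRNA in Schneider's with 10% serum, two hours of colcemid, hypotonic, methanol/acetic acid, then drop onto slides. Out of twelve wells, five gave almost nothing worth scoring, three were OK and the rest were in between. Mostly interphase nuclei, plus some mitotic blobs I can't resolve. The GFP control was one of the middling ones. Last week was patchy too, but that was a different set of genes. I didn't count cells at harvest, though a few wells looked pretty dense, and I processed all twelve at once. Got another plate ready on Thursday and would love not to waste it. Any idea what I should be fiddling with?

My best bet is that the cells are overgrown by day four. Crowded S2 cells divide less, which would explain all those interphase nuclei and a mediocre GFP control. The blobs suggest a second problem with swelling or spreading.

Count the cells the day before harvest and split dense wells to about 1 to 2 million per mL in fresh medium, topping up the dsRNA. If you haven't seeded yet, start lighter. Keep colcemid at two hours for now, since longer arrest makes chromosomes stubbier.

Then process just four wells at a time, because with twelve the hypotonic timing drifts. Resuspend thoroughly, give each exactly 10 minutes in 0.5% sodium citrate at room temperature, and add fresh fixative dropwise while flicking. Change the fixative twice and check one test drop under phase before making the rest. If it's still blobby, try a more dilute suspension and slower drying over a damp towel.

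Before Thursday, try dense and freshly split spare cells side by side, and DAPI stain some of each without hypotonic. Few mitoses only in the dense culture points to crowding, few in both to colcemid or culture health, and plenty with bad spreads to the prep. Sparse wells with few mitoses may be real knockdown effects, so try those at day three. Keep leftover fixed cells at −20°C so you can drop them again.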